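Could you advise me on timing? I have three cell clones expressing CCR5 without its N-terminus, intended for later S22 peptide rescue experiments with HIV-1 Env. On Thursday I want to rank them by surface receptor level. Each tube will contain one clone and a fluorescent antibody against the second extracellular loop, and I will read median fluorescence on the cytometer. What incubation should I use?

Stain as usual, for about 30 minutes on ice with a saturating amount of antibody, then wash and read. Include the receptor-negative parent line and a viability dye. Special timing matters when S22 is rescuing cell fusion, where certain Env, one at minimum, fuses severalfold better after a 27°C hold with peptide present throughout. Your tubes contain only receptor cells and antibody, so there is no rescue or fusion for a hold to improve. Go ahead on Thursday with ordinary staining, and rank the clones by background-subtracted median fluorescence.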